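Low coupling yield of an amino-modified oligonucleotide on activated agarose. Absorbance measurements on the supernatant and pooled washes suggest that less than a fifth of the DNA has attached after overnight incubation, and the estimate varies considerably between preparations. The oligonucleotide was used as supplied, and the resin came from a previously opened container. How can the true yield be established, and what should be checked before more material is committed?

Assuming this is NHS-activated agarose, the absorbance estimate is the first suspect. Released NHS absorbs strongly at 260 nm, so it is counted as unbound DNA and makes the yield appear low and erratic. Desalt the retained supernatant and washes on a gel filtration column and read them again, processing a known amount of starting oligonucleotide alongside to correct for losses. A single-stranded DNA dye assay, calibrated with the same oligonucleotide, also works. A mock coupling without DNA will show how large the interference is.

For direct confirmation, wash a measured volume of resin with 1 M NaCl, then digest the attached DNA with nuclease and measure what is released against a digested standard. Alternatively, hybridise a fluorescent complementary strand, then elute and quantify it to estimate accessible DNA. Include capped resin as the blank.

If the yield really is low, the likeliest cause is hydrolysed resin, since moisture enters opened containers, particularly when they are opened cold. Next comes competition from ammonium or other amines left in the oligonucleotide. Remove these by ethanol precipitation with sodium chloride or acetate, and check on the supplier's certificate that the amine is present and its protecting group has been removed. Finally, check the conditions. Use 0.1 M sodium bicarbonate with 0.5 M NaCl at pH 8.3, with no Tris or glycine, and DNA at roughly 50 to 100 µM. Wash slurry resin quickly in ice-cold 1 mM HCl, add the DNA immediately, confirm the pH and mix for two to four hours at room temperature before blocking. Longer incubation adds little because the ester hydrolyses.

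Before scaling up, run four small couplings, comparing old and fresh resin with untreated and cleaned oligonucleotide, using about 25 µL of resin and 2 nmol of DNA each. The pattern will show which material is at fault. If all four fail, have the amino modification checked by mass spectrometry, or switch to biotinylated DNA on streptavidin agarose if the application tolerates protein.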